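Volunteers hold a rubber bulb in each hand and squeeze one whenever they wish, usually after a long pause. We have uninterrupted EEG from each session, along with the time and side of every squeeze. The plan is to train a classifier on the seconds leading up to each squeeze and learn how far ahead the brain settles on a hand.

A hasty analysis would mistake the EEG's memory for the lead time of a decision.

Suppose activity flips randomly between two equally common states, with relaxation time τ. A rare, independent trigger, with mean wait W, releases whichever hand the current state favors.

Looking back a time t from a squeeze, the state matches the hand with probability ½ + ½exp(−t/τ). Accuracy therefore climbs to 100%, at a pace set by τ.

Looking forward from an arbitrary moment, we must average over the unknown wait, which gives ½ + τ/[2(τ + W)]. This approaches chance for long waits, although waits near τ permit real forecasting.

So cut past-only windows at regular times throughout every pause and label each with the next hand. Claim prediction only if EEG lowers log loss on held-out blocks relative to a model without it.

Check any aligned curve against simulated activity with matching dynamics and an independent trigger at the observed rate. Shuffling labels cannot substitute, because the selected epochs truly differ. This reasoning rests on simple models and remains unvalidated on recordings.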